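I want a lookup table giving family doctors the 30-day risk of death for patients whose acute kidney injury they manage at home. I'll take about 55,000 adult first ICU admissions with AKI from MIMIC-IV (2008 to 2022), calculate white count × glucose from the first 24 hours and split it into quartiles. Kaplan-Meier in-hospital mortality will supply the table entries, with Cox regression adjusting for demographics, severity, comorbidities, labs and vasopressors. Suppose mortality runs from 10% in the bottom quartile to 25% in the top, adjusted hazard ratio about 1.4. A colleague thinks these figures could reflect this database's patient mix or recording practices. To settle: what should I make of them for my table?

The colleague's concern can be weighed first. MIMIC-IV comes from one hospital, so its admission and testing practices could shift the estimates. However, white count and glucose are measured almost universally in intensive care, hospital death is reliably recorded, and inflammation and stress hyperglycaemia plausibly track mortality. Recording quirks are unlikely to manufacture a gradient from 10% to 25%. The adjusted hazard ratio of 1.4 suggests that measured illness explains much of the gradient, with a modest association remaining.

The decisive difficulty is who the table is for. Every patient in the analysis needed intensive care, often for shock, sepsis, ventilation or major surgery. Patients managed at home typically have milder kidney injury from dehydration, medication or infection, and have been judged well enough to stay there. Their mortality is likely to be considerably lower overall, although frail or palliative patients may be at high risk. Their index values will also be distributed differently, and a high glucose may reflect diabetes more than acute stress. Neither the cut-points nor the hazard ratio can be assumed to transfer, and adjustment cannot supply a baseline risk for a population absent from the data.

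The outcome also differs. In-hospital mortality omits deaths after discharge, and Kaplan-Meier censoring treats discharged patients as having the same subsequent risk as those still admitted. It therefore does not estimate total 30-day mortality reliably.

These figures support a modest prognostic association in ICU patients, but they should not go into the family doctors' table, where they would probably overstate risk for most patients. Replication in another ICU database would answer the colleague without fixing this. The table needs a cohort of community-managed acute kidney injury, with blood tests at diagnosis and linked death records, followed by a calibration check in separate primary care patients.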